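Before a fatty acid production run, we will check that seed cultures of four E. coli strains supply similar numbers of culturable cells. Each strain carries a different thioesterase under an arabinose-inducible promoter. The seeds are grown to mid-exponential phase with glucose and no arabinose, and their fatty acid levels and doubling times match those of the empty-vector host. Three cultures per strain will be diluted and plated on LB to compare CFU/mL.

The analysis will use ordinary overnight counts. Extended reading becomes necessary when cells have been stressed by making a product, because survivors can then take several days to form colonies, with a different delay for each strain. These seeds are sampled with the promoter repressed, and they show neither excess fatty acid nor slowed growth. The source of that delay is therefore absent.

We will spread 0.1 mL of each of three tenfold dilutions, incubate overnight at 37°C, and count once the following morning. Plates bearing roughly 30–300 colonies will be used. CFU/mL will equal the colony number divided by the product of the plated volume in mL and the dilution, expressed as a fraction. An uninoculated plate will accompany each batch to reveal contamination.

For each strain, we will report the mean and spread of the three cultures and use the mean to set seed volumes for the run. This reading schedule covers the uninduced seeds only, and any later sampling during production will need its own endpoint.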